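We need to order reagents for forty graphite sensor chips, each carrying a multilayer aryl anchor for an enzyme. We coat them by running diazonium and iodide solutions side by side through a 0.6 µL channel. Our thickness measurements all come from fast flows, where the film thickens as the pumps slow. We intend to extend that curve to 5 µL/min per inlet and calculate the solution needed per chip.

That order would probably budget for runs yielding only monolayers. Making aryl radicals also makes iodine, which traps them. When trapping dominates, balancing production P against loss k[I₂][radical] gives [radical] ≈ P/(k[I₂]). Slow flow accumulates iodine, apparently explaining why thickness peaks at intermediate flow.

Start near 0.2 seconds of residence (volume divided by total flow), here 90 µL/min per inlet. That estimate comes from one geometry, so compare faster and slower flows at equal duration. Keep the best, extend the run until thickness suffices, and order forty times flow times duration of each solution.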